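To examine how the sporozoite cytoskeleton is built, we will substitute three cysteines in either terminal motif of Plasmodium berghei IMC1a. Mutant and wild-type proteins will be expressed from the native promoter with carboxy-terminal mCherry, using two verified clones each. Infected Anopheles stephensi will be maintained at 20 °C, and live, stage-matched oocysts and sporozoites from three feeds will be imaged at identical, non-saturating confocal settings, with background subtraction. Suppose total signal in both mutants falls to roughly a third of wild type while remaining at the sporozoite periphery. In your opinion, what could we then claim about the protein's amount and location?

The measure of IMC1a here is mCherry fluorescence, and one set of substitutions lies close to the tag. Could the mutants simply be dimmer per molecule? That would require the substitutions to cut mCherry's folding, maturation or brightness by about two thirds. However, mCherry folds as an independent barrel with a shielded chromophore, its sequence is unchanged, and it has no cysteines to pair with those being replaced. Substitutions at the opposite end of IMC1a also give the same decrease. All three fusions occupy the same peripheral compartment and mature at the same temperature in stage-matched parasites. Altered tag brightness is therefore not a credible explanation for a threefold difference.

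With background subtraction and identical, non-saturating settings, total fluorescence is a sound measure of relative abundance. Agreement across two clones and three feeds would also make a clonal peculiarity or an unusual infection unlikely.

You could claim that mutating either cysteine motif lowers the amount of tagged IMC1a to roughly a third of wild type, while the remaining protein still reaches the sporozoite periphery. Each motif is thus needed for normal protein levels, but neither is individually essential for peripheral targeting at confocal resolution. Since the promoter is unchanged, reduced protein stability is a reasonable proposed explanation, with amount and location being the findings you have directly measured.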